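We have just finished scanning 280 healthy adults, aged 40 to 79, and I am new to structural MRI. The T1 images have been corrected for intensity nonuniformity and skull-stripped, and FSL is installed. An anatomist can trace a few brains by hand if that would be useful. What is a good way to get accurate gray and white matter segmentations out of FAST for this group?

Most people would initialize FAST with the MNI priors and perhaps average the results into cohort priors. Unfortunately, that initialization alone can overlabel white matter and underlabel gray, and the average hands part of the bias to the next pass.

Instead, set aside scans for your anatomist and segment the rest in native space with no priors. Watch for lesions classified as gray matter.

Next, create four templates, one per decade. Bring scans to a common gray matter intensity, rigidly align them to MNI and average. Repeat nonlinear alignment and averaging at finer scales until the root mean square difference between rounds flattens. Apply the final warps to the partial volume maps and average each tissue.

Register the matching priors to every brain and resegment using `-A`, `-a` and, crucially, `-P`, which keeps them working after initialization.

Evidence at your older ages is mostly indirect, so use those tracings. For each tissue, calculate Dice, 2|A∩B|/(|A|+|B|), between automatic mask A and manual mask B, including prior-free and MNI-seeded baselines. Any gain over prior-free labeling is likeliest in gray matter.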